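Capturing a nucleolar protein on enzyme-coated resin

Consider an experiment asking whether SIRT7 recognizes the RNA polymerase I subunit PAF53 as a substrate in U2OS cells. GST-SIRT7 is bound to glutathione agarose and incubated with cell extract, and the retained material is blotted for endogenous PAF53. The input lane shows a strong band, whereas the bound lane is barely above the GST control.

Inhibit deacylation while the cells are still alive, starting with 10 mM nicotinamide for 24 hours, and harvest vehicle-treated dishes in parallel. Otherwise, resident sirtuins may strip the prey before lysis, leaving a product that blots normally but binds the enzyme weakly. Inhibitor supplied at lysis preserves only what remains.

Repeat the capture with both extracts, omitting NAD⁺, and express each bound band relative to its own input. Better recovery after treatment suggests a substrate relationship without proving it. The practice rests on limited evidence, so confirm that prey acylation rises and the cells stay healthy.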